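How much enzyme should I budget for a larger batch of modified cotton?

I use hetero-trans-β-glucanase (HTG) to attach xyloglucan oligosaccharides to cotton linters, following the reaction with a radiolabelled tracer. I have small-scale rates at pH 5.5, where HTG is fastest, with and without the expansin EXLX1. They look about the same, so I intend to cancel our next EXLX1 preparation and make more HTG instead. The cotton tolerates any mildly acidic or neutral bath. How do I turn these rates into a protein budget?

Best answer: Hold off cancelling, because your budget assumes that EXLX1 is useless, and you have tested it only where its benefit can disappear. Its help to HTG tends to be negligible at pH 5.5, greatest near 4.5 and moderate at 6–6.8. That pattern rests on limited work with unpurified proteins, so check it on your linters.

Run pH 4.5, 5.5, 6.0 and 6.8, each with expansin and with matched buffer, at least in triplicate. Confirm the pH in larger mock mixtures, and pick an enzyme dose and time that keep incorporation linear throughout. Subtract inactivated-enzyme blanks. For each pH, calculate the rate with expansin divided by the rate without it, and also the difference between them.

Then budget from absolute rates. As a first estimate, the HTG needed equals the product wanted divided by the product formed per unit of HTG in your chosen time. A large fold gain on a slow baseline may still lose to HTG alone at 5.5. Keep EXLX1 if some condition saves enough HTG to pay for it.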